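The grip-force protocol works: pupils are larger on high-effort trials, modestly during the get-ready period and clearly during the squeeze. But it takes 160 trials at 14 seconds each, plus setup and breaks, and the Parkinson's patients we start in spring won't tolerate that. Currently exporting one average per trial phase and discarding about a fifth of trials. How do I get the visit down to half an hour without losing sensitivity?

I'd aim for about 80 trials of 12 seconds, and recover sensitivity by keeping more trials and modelling them individually. That takes 16 minutes, leaving 14 for setup, practice and rests.

First find out why you lose a fifth. If it's blinks, interpolate gaps under about 500 ms with 100 ms of padding, and reject only the affected phase. Then replace the phase averages with time courses, choose the window where your existing effect is strongest, and fix it for the patient study. Use a mixed model with baseline pupil size and trial number as covariates. If you have intermediate effort levels, drop them unless you need the curve's shape.

If the go signal is predictable, also try the slope of pupil size from about 700 ms before it to 200 ms after, since averages can miss a late preparatory rise. The gain is uncertain for grip tasks, so compare both measures in your data.

Before committing, repeatedly subsample your current data at 60, 80 and 100 trials to estimate power. The get-ready effect will set the minimum, so make the squeeze your primary outcome if the question allows. Trim the rest period only as far as the pupil's recovery permits. If it needs all 14 seconds, 70 trials take about the same time. If power still falls short, use two short visits.

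Pilot with three or four patients, since their responses may be smaller and noisier. Scale force to each person's maximum, support the forearm to limit tremor, and test at a consistent time after medication, because dopaminergic and anticholinergic drugs affect the pupil.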